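When a sugar-transferring enzyme both cleaves and glycosylates a protein fragment overexpressed in human cells, the usual uncleavable control misleads. Replacing the cleavage-site glutamate, even with glutamine or aspartate, lowers upstream glycosylation, so cleavage appears to promote it. Yet blocking cleavage by disrupting enzyme docking, or by deleting the whole recognition sequence, leaves glycosylation nearly identical to wild type. The misleading drop is large enough to see by mass spectrometry, though its size is uncertain. Use a docking mutant as your main uncleavable control.

The likely reason is trapping. Cleavage-site mutants bind the enzyme more tightly in vitro, and probably hold it away from nearby targets in cells. Overexpressed mutants could also tie up the enzyme throughout the cell, and differences in expression or localization could contribute.

Build one construct that disrupts docking but keeps the cleavage-site glutamate, and another that deletes the whole recognition sequence, including its docking residues. Express both alongside wild type at matched levels, and confirm that neither is cleaved.

Check peptide coverage before ordering constructs. Engineered lysines are a workable way to get tryptic peptides from serine- and threonine-rich regions. Put them in every construct, and verify that they alter neither cleavage nor overall glycosylation.

Analyze the mutants, the wild-type precursor and its cleavage product separately by LC-MS/MS. For the same upstream peptide, divide each glycoform's signal by the summed signal of all forms, including the unmodified one. Similar distributions mean that cleavage has little effect, and a drop confined to cleavage-site substitutions is a mutation artifact. If you compare enzyme binding, include the sugar donor UDP-GlcNAc, because omitting it or using UDP masks the tighter binding.

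This holds for human O-GlcNAc transferase acting on a single-repeat HCF-1 fragment in HEK 293 cells, and is best established for one upstream peptide. There, make the docking mutant by changing the repeat's threonines 17, 19, 21 and 22 to alanine, keeping glutamate 10. The upstream region binds the enzyme on its own, which matters because a docking mutant cannot isolate cleavage if the modification needs the same docking site. A cleavage-site substitution is still fine for simply showing that a site gets cut.

For full-length protein, native expression levels or another enzyme, check before relying on this by comparing wild type, a cleavage-site mutant and a docking mutant at matched levels, in replicate. Keep the docking mutant unless it also lowers the modification, in which case you must separate lost recruitment from lost cleavage before concluding anything.

By default, block cleavage with a docking mutant and confirm the result by deleting the whole recognition sequence.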